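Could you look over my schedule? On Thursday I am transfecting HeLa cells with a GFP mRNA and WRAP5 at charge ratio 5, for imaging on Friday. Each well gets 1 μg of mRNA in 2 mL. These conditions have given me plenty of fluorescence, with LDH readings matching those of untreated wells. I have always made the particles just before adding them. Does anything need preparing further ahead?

Your dose, 1 μg in 2 mL, is one that HeLa cells tolerate in fresh particles, as your baseline LDH confirms. Advance preparation matters at around twice that dose, where newly mixed WRAP5 particles can damage membranes and a month at 4 °C after assembly can make them gentler. You have no such damage to reduce, so mix on Thursday as planned. Give the cells four hours with the particles without serum, add serum to 10%, and image on Friday, keeping your usual LDH controls.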